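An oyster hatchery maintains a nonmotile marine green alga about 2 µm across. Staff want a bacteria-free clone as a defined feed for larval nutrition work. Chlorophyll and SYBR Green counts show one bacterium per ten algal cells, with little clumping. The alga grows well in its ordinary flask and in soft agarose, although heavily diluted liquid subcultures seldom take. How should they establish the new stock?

Picking pour-plate colonies is the standard route, but bacteria may swim through the gel and join them. Dilution avoids that, yet its failure here suggests the alga may need bacterial partners.

Consider what a drop receives. At concentration c and volume v, algal numbers are Poisson with mean λ = cv. With r independently dispersed bacteria per alga, the chance of starting clean is exp(−λr). For λ = 1.25 and r = 0.1, that is 88%.

Most drops therefore start clean. They need chemical support without incoming cells, which implies helpers beneath a membrane and no surface liquid for swimming. This reasoning comes from picocyanobacteria, so controls must establish whether it suits this alga.

1. Grow a helper from the culture to mid-exponential phase in marine broth.

2. Boil sterile seawater with 0.3% low-melting-point agarose. Add Pro99 nutrients, 1 mM fresh sodium sulfite, and 6 mM sodium bicarbonate at 45°C, then 100,000 helpers/mL at 35°C. Let 15–20 mL portions set in dishes for at least ten minutes.

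3. Prepare 125, 250, and 500 algae/mL. Just before spotting, cover each gel with a 47 mm, 0.2 µm polyethersulfone filter, then dispense twelve 10 µL drops.

4. Dry every drop completely under laminar flow for 30–60 minutes. Wet spots undo the separation.

5. Incubate sealed and upright under normal conditions for roughly four to six weeks, avoiding bottom heat and its condensation. Run separate undiluted spots and pour plates, and change helpers if these alone grow.

6. Count colonies. Full recovery predicts λ per spot and an empty fraction of exp(−λ), or 29% at the lowest input. Agreement supports clonality, while a large deficit leaves it unresolved.

7. Move many separate colonies from the sparsest spots into 200 µL of medium each. Test 20 µL in 180 µL of marine broth, discarding clones that cloud it within three days. Look for stained cells without chlorophyll before and after scale-up, and replate contaminated lines.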